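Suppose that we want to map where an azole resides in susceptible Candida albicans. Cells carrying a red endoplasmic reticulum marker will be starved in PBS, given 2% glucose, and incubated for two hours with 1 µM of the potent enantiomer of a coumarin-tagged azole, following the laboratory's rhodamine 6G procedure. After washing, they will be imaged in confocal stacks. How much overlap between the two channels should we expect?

Begin with the origin of the staining procedure: it was developed for another molecule. Such a procedure fixes the physiological state of the cells as well as the dose, and a state that suits one label may leave another with no visible accumulation. A map of the label then says little about where it would normally go.

Here the cells have fuel but lack the nutrients for growth. Expect a red network and essentially no coumarin signal above background. A low overlap score would invite the false conclusion that the drug avoids the endoplasmic reticulum, which is in fact its typical location in labeled cells.

Unlike rhodamine, this probe fails to label C. albicans in PBS, with or without glucose, probably because accumulation requires growth. Dilute an overnight culture 1:50 in YPAD and shake it for two hours at 30 °C. Add 1 µM probe to that culture, incubate for two hours, and only then wash and mount in PBS.

The map also needs a time limit, because the label is an active drug. At around two and a half hours the potent form's signal can climb steeply, probably as membranes become permeable, so later images may describe injured cells. Follow both enantiomers over time if possible, and use the weaker one for localization beyond two hours.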